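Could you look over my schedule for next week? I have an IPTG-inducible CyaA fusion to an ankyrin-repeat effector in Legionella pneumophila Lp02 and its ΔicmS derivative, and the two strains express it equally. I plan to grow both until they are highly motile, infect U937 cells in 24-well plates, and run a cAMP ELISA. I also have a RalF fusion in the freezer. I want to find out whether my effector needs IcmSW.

Move your harvest earlier. As ΔicmS cultures enter stationary phase, they degrade the coupling protein DotL, so even adaptor-independent effectors can look dependent. Equally motile cultures will not be equally able to secrete.

Add IPTG in early exponential phase, allow about 2.5 hours, and collect both strains in late exponential phase, while a blot still shows equal DotL. Dot/Icm is already working by then. Include your RalF fusion, which should give similar cAMP from both strains. If it drops in the mutant despite equal expression, collect sooner.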